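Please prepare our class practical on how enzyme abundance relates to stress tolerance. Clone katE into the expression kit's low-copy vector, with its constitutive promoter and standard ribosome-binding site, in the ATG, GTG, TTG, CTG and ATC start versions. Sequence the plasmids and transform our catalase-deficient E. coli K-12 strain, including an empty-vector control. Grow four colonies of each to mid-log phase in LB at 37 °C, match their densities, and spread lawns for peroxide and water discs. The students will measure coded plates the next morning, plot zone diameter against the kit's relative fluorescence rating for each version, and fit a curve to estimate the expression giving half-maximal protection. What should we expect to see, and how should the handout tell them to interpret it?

I expect the largest peroxide zones with empty vector, the smallest with ATG, and no clearing around water. GTG and TTG should fall between, while CTG and ATC may be indistinguishable from empty vector. I'm more confident of the extremes than of the middle order.

Native katE is mainly a stationary-phase gene, but the constitutive promoter makes mid-log cultures suitable. Protein burden should be modest at low copy. LB consumes some peroxide, and the host's alkyl hydroperoxide reductase removes a little, but both contribute to the empty-vector baseline too.

The start codons worry me more. Each is also part of the RNA that folds around the ribosome-binding site, and that folding depends on the downstream coding sequence. Ratings obtained with a fluorescent protein therefore may not transfer to katE. KatE also needs haem and must assemble, so active enzyme may lag behind translation. The broad ranking will probably survive, but a half-maximal estimate depends on the spacing along the horizontal axis, and students could get a convincing curve with the wrong midpoint.

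Catalase also destroys peroxide for neighbouring cells, reshaping the gradient across the plate. Matching densities keeps the comparison fair, but the result still describes protection of a whole lawn.

I'll keep the constructs and discs, and add a catalase measurement on the same density-matched cultures: foam height with peroxide and Triton X-100, read against catalase standards. Students will plot zone reduction from empty vector against that activity alongside the kit-rating plot. The handout will say: "Smaller zones indicate greater protection of the lawn. Kit ratings describe a different protein, so use measured activity to estimate half-maximal protection under these conditions. If your points do not cover both the rise and a plateau, report the trend only."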